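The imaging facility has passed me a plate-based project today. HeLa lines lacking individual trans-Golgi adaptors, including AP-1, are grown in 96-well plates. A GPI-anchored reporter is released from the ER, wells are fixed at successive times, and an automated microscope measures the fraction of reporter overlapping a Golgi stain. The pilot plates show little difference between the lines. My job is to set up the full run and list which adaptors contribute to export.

Each number on these plates is a snapshot of cargo that has arrived at the Golgi minus cargo that has left by any route. Fixing the cells does not change that. An AP-1 knockout can lose cargo through microtubule-dependent, apparently unsorted tubules, so a well can look normal while sorting has failed. If I list hits from the pilot design, I could discard an adaptor that matters.

The main change is to duplicate the layout. Every line, including the parent, gets a vehicle series and a series in 10 µM nocodazole, applied four hours before release and kept on until fixation. I will sample across two hours, closely enough at the start to define arrival and the peak. Otherwise I could mistake late arrival for slow exit.

I must check that the drug scatters the stacks and that parental cells still export. The software also has to find all those stacks from the Golgi stain, rather than selecting one object beside the nucleus.

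For each series I will fit the well averages from the peak onward to F(t) = A·exp(−t/τ) + C, recording the fraction retained wherever there is no decline. Then I will calculate τ(knockout)/τ(parent) within each treatment, repeating on independently prepared plates. A ratio that grows in nocodazole flags a possible bypass.

Tubules may survive fixation poorly, so I will book live imaging before dismissing any line. With microtubules intact, I want to count tubules and see whether the reporter shares them with a normally separate cargo, such as the cation-dependent mannose 6-phosphate receptor. Lines that retain cargo also get high-resolution Rab11 imaging, because my mask could include attached recycling endosomes.

Evidence for cargo mixing is thin, and the other adaptors may not be masked as AP-1 is, so each needs its own comparison. My list will identify roles in microtubule-independent export without assigning shares of normal traffic.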